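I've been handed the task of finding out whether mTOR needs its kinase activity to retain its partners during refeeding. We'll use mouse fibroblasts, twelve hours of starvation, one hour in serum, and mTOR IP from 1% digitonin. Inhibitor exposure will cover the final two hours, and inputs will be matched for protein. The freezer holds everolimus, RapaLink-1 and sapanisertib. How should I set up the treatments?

Growth arrest leaving me with unequal material is hardly an issue with two hours of exposure and matched inputs. What needs thought is that I'd be picking drugs by the signals they block, then reading out physical association. A compound can change how well a complex survives isolation without silencing it, or silence it without changing its recovery.

The obvious design uses everolimus to hit mTORC1 alone, with Rictor as the untouched comparison. But in this system everolimus brings down Rictor recovery along with Raptor, even though phospho-AKT S473 is unchanged. I might then credit the losses to kinase inhibition, or decide that the IP had failed. RapaLink-1 would merely reinforce the error, as it behaves similarly. Sapanisertib does the converse, suppressing phospho-AKT while leaving the interactions in place. Recruitment of FKBP12 seems the better predictor, although the mechanism is unsettled.

So the direct test of my question is sapanisertib, at the lowest dose that suppresses substrate phosphorylation. Beside it I'll run 40 nM everolimus, refed vehicle, and starved cells to show what refeeding itself adds. Every lysate gets phospho-S6 and phospho-AKT blots, and every precipitate gets Raptor and Rictor measured against mTOR, over at least four matched replicates. If both partners fall only with everolimus, I'll report reduced recoverable association that kinase inhibition alone doesn't explain.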